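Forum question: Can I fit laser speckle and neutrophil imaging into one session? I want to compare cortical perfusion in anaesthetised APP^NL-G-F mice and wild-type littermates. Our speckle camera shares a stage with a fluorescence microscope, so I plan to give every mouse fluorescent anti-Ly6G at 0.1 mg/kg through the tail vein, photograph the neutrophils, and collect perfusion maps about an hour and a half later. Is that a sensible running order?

Best answer: That dose of anti-Ly6G raises cerebral blood flow in anaesthetised APP^NL-G-F mice, with no rise detected in wild-types. Your model mice start lower, so identical injections can shrink the very gap you want to map. Labs get differing results, so test it on your rig. Give some model mice antibody and others an equal volume of vehicle, then compare their changes from pre-injection perfusion over your normal session. A bigger rise with antibody means the label is altering your readings. For the genotype comparison, collect the speckle maps first and inject afterwards.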